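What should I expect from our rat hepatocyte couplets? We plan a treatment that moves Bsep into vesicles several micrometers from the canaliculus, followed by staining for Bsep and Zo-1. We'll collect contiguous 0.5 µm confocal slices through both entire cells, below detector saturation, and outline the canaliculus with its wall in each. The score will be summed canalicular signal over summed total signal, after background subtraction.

Clipping of the bright canaliculus would be most people's concern, but you are staying below saturation. Your score also includes the inside of a hollow structure, where a thin sample can hit either lining or space. In single slices of liver, such fractions understate retrieval, probably because open lumen looks like microvilli that have lost their transporter.

That ambiguity requires part of the structure to go unsampled. Your stack covers all of it, so microvilli missed by one plane are counted in another.

Expect the canalicular fraction to fall, since vesicles that far away lie outside your outline but still contribute to the total. Calculate it as planned, and compare treatments across independent cell preparations.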